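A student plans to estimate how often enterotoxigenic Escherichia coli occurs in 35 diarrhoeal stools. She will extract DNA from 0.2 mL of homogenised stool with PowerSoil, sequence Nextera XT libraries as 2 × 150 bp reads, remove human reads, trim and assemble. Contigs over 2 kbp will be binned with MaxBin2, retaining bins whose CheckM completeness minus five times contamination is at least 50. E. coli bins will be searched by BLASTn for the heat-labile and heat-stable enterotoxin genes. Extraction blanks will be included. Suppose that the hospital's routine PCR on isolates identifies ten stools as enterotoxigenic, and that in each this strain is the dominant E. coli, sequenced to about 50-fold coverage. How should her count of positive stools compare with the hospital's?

At 50-fold coverage of the dominant strain, she might expect to recover all ten positives. However, the heat-labile and heat-stable toxin genes are usually on plasmids. MaxBin2 groups contigs by composition and coverage, and plasmids often differ from their chromosome in both. Flanking insertion sequences also fragment the assembly, so toxin contigs may fall below 2 kbp. CheckM will not reveal the loss, because its markers are chromosomal, and greater depth will not fix it.

Her count should therefore fall well below ten, possibly to zero, despite good E. coli bins. She should map the unbinned reads directly to the toxin genes, which should recover most or all ten.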